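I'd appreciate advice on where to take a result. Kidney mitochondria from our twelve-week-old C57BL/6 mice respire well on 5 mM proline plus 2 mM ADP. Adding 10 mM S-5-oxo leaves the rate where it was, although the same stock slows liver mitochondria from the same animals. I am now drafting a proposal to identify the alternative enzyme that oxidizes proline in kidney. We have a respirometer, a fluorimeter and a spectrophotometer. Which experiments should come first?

Your negative result comes from kidney, where S-5-oxo can leave respiration untouched even when proline dehydrogenase drives it. The liver response shows that your stock is active, but does not validate it in another tissue. Tetrahydro-2-furoic acid (THFA) works in both organs, so try it before proposing another enzyme.

1. Repeat your runs with 2, 5 and 10 mM THFA, keeping proline at 5 mM as the only substrate. Look for graded inhibition.
2. Compare both inhibitors at equal doses on the enzyme. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
3. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes, then read at 440 nm against a proline-free blank.

If THFA lowers both readouts, ordinary proline dehydrogenase explains your respiration. The kidney's resistance is unexplained and thinly documented, and lower proline or longer exposure might reveal some S-5-oxo effect.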